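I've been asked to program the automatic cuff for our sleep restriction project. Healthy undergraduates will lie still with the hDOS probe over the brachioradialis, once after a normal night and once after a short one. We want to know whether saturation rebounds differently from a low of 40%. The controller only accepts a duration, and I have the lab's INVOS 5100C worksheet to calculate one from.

A quick calculation would have me reporting "recovery from 40%" for arms that never read anywhere near it. Dividing a 30-point drop by the worksheet's 11 points per minute gives just under 3 minutes. But that rate belongs to the INVOS. The hDOS trace descends about half as fast at best, and climbs back more slowly, even though the two start at similar levels.

So I need figures for our own arrangement. For this muscle, a 2.5 cm probe and roughly 4 mm of fat, those are about 70% at rest, 4 points per minute down initially and 1 point per second up. Three minutes gets me to around 60%, provided the slope holds.

Could I just stretch the timer? That assumes a straight line well beyond the first minute, so I would have to pilot it. Our question only needs both mornings treated alike.

I'll program 180 seconds at 50 mmHg over systolic, try it on a few volunteers while checking that the finger pulse stops, and remove 40% from the protocol.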